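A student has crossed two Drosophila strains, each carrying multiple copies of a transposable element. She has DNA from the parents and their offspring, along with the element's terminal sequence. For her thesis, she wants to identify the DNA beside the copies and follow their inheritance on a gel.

**1. How can she recover the neighboring DNA?**

She pairs a long outward element primer with a walker containing ten degenerate bases and a 3' six-base palindrome, both bearing the same 5' tail. Twenty cycles annealing at 72°C copy flanks linearly, and one to three at 55–65°C admit the walker. She dilutes 25-fold and runs 23–29 cycles with the tail primer only.

**2. Suppose walker site pairs outnumber enriched flanks a hundredfold. Should she distrust her bands?**

No, she should expect true junctions. Simple counting ignores the walker's priming probability, p. With 1,000 flank copies and 100,000 site pairs, junctions scale as 1,000 × p and background as 100,000 × p². At an illustrative p of 0.001, junctions lead tenfold, and reamplification roughly preserves that lead.

**3. Which setting matters most, and how can she check it?**

She must limit permissive cycles, because each gives background another chance to form. The model is inferred from maize work, so she should verify that neither primer alone produces bands and that offspring bands appear in a parent. Walker-only bands call for fewer permissive cycles.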